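Least squares deconvolution of bulk tumor expression gives negatively correlated CD4 and CD8 T-cell estimates in a small minority of cancer types. The correlation reaches -0.3 or below, survives the usual trimming of the references, and weakens when the tumors' most expressed signature genes are removed. Taken at face value, it suggests that one subset displaces the other. Your best bet is to treat it as a fitting artifact, remove those genes and refit.

The likely reason is that a few extremely overexpressed genes shift signal between two very similar references. Squared error makes a tenfold residual count a hundredfold, and reference trimming misses genes that are extreme only in tumors.

Fit each cancer type separately, using nonnegative least squares and batch-correcting tumors and references together. Before fitting, keep only one of any cell types correlated at 0.9 or above, and remove the union of each reference's top 1% most expressed signature genes. Then calculate Pearson's r between the CD4 and CD8 estimates across tumors. If r is -0.3 or below, find each tumor's most expressed remaining signature gene, remove all of these from every tumor and reference, and refit. Repeat until r exceeds -0.3.

This pruning is workable, but not shown to improve accuracy. The references may simply be too similar to separate, and the removed genes may carry real subset differences. Because the stopping rule selects the final correlation, that value is neither validation nor a biological finding. Confirm that markers distinguishing the subsets remain.

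If your conclusion depends on separating CD4 from CD8, check the estimates against staining for each subset. If they disagree, the markers run out or the anticorrelation persists, first try fitting one combined T-cell reference.

The problem occurs in thyroid carcinoma and uterine carcinosarcoma, with TCGA RNA-seq fitted against microarray references. Check before relying on pruning for other cell pairs, references or pipelines. Where r already exceeds -0.3, keep the usual fit, although passing does not ensure accuracy: in glioblastoma, both estimates track simulated amounts poorly. These coefficients are also not comparable between cell types, so do not add them or read their quotient as a cell ratio.

By default, calculate the CD4-CD8 correlation before interpreting either subset, prune and refit at -0.3 or below, and report the removed genes with the correlations before and after.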